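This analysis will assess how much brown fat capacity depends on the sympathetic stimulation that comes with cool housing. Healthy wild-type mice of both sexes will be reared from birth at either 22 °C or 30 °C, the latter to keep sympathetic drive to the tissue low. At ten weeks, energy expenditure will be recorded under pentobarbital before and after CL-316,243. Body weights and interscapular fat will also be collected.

The standard anesthetized assay will serve as the primary measurement. It can mislead when one group has sympathetic impairment throughout the body, probably because those animals cannot offset anesthetic depression of the heart and lungs. Such a comparison would call for awake recording. Here, both groups are healthy wild-type animals. Warm housing reduces the demand for heat while leaving autonomic and cardiopulmonary function intact, so pentobarbital is a reasonable way to suppress movement.

All mice will be tested at 33 °C with identical weight-based anesthetic dosing. Once the trace is steady, CL will be administered subcutaneously at 1 mg/kg. The outcome will be mean energy expenditure during a shared window of sustained response, minus the preinjection baseline. We will fit `outcome ~ rearing temperature * sex + body mass` and estimate the temperature effect within each sex.

Brief warming during the test will not undo prior recruitment. A larger response after rearing at 22 °C will therefore be read as greater recruited capacity, with depot mass, UCP1 and respiratory chain proteins reported as supporting measures.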